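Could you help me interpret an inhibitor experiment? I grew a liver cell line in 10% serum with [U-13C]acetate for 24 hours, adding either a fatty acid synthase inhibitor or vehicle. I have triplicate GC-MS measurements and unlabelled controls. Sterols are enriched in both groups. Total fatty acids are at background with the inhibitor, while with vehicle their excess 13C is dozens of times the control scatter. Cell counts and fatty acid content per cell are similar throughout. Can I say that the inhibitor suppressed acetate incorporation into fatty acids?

Enrichment data arise when newly made, labelled molecules mix with those a cell already held or took from serum. The excess you measure is therefore incorporated tracer carbon divided by all the carbon in the pool.

That causes trouble when a pool is so large that normal synthesis barely lifts it above natural 13C. In serum-grown procyclic trypanosomes, for example, fatty acids can stay at background while taking in about as much acetate as the visibly labelled sterols. Such cases need 14C.

Your vehicle cultures show that normal synthesis is easily visible in this pool, and the treated pool is no larger. Dilution cannot explain the lost signal, so proceed with the data you have.

1. Subtract the unlabelled mean from each fatty acid measurement.
2. Compare inhibitor with vehicle across your replicates.
3. Report the treated value as below detection, giving the minimum fractional reduction as one minus the detection limit divided by the vehicle excess.
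4. Cite the labelled sterols as evidence that acetate still entered.

You can conclude that the inhibitor suppressed incorporation.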